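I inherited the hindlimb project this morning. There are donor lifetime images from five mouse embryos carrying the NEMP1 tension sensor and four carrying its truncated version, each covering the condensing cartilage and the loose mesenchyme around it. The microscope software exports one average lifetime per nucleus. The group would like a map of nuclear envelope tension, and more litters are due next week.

A quick sensor-minus-control map could paint loaded nuclei as compressed. Truncated controls normally read shorter, but NEMP1 and nesprin-2G controls can read longer in this tissue. That rests on one laboratory's experience, so I need to check our own means.

First I must refit, because the exported averages probably include fast autofluorescence. I'll fit two exponentials per field, lock the fast lifetime and instrument response, then refit each envelope's pooled photons and keep the slow lifetime. One automatic fit-quality rule will trim late background.

Does our control reach the envelope, and does it read alike in cartilage and mesenchyme? If both constructs shift together, I'll suspect an artefact.

From the coming litters I need donor-only tissue, which should read longest and marks only zero FRET. Above all, I need Rho-kinase inhibitor to shorten the sensor's lifetime against vehicle. I'll also try aspiration, watching mean and variance.

The control becomes my baseline only if it passes those checks, reads shorter and is approached on relaxation. Otherwise, provided the sensor responds, I'll map its own regional differences, counting embryos as replicates.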